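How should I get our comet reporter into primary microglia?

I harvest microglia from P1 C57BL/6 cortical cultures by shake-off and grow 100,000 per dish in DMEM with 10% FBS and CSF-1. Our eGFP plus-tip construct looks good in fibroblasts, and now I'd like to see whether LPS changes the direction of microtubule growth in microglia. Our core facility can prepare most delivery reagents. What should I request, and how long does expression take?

Ask for ordinary AAV-DJ, single-stranded, with your reporter under CBh. Two days is enough. Despite their reputation, microglia grown this way accept it readily, so you can skip mRNA, microglia-evolved capsids and the customary week of waiting. Use 5 × 10^4 genomes per cell, which for you is 5 µL of a 10^12 genomes/mL prep. Expect modest, consistent fluorescence that tracks well, with no measurable increase in inflammatory markers. Not every lab finds this, so first check comets in a spare dish and compare inflammatory transcripts with untreated cells.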